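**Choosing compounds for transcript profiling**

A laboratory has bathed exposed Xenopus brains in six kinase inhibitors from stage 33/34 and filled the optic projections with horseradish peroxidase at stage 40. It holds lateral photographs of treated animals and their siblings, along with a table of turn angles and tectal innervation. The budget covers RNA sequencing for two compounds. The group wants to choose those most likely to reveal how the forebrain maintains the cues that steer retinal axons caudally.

Before shortlisting anything, rescore the photographs for how much of each tract passes the mid-diencephalic turn. Loss of cues can halt many axons there while the others turn correctly and enter the tectum. The existing table describes those successful axons, so it could eliminate the very compounds worth sequencing.

With treatments concealed, locate the turn from landmarks defined in controls. Measure the width there, perpendicular to the fibers (W1), and the greatest width beyond it (W2), using fixed rules for edges and the end of the search. Calculate W2/W1 for all well-filled brains, however normal the tectum looks. Enter zero when axons arrive but none pass, and tally separately tracts that never arrive.

Control values lie near 1. Shortlist compounds that lower the ratio relative to siblings, provided the tract really thins and endings gather at the bend. Spreading at the turn also lowers the ratio, and scattered endings suggest slow growth.

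Finally, bath treatment reaches axons too. Before sequencing forebrain, check whether a dominant-negative construct electroporated into the brain, sparing the eye, reproduces the narrowing.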